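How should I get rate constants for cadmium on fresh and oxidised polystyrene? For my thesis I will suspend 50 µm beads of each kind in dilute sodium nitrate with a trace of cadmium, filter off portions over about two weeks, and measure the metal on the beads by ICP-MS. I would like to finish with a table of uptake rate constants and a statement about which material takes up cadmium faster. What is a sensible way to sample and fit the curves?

Best answer: Plan to fit each curve three ways, because the standard fit alone can put your materials in the wrong order.

Cadmium uptake by polystyrene commonly starts with a rapid rise and continues more slowly. The standard q = qe[1 − exp(−kt)] must describe both with one constant. Expect its k to exceed the fitted slow-phase value, often about twofold and sometimes tenfold, and not necessarily by the same factor for each material.

1. Take several samples in the first minutes and hours, then continue until uptake nears a plateau, even if that takes more than two weeks. Otherwise k and qe can vary between models by orders of magnitude. Stay in the linear sorption range and let the beads remove no more than 10% of the cadmium.

2. Run the standard fit as a baseline.

3. Remove the (0,0) point and fit q = qe − (qe − q0)exp(−kt) with q0 free. Freeing the intercept while leaving the origin in the data preserves most of a large gap. If q0 is substantial and k falls, the baseline was blending phases. This only partly fixes matters, typically landing within a factor of two of step 4.

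4. Fit the early transient too, since a small q0 does not exclude blending. Use an ODE solver, starting at q(0) = 0, with dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]. The parameters besides k are the initial rate r0, the transient's relaxation time τ and the equilibrium uptake qe. It should follow the points more closely than the baseline, but two added parameters can do that without revealing the true k.

5. Inspect residuals at both ends of the curve and restart from different guesses. If the models are indistinguishable, tabulate the range of k.

Keep the baseline if neither refit changes k much or fits clearly better. Otherwise, list r0 and τ for the fast phase and k for the slow one, and name a faster material only when steps 3 and 4 agree on it.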